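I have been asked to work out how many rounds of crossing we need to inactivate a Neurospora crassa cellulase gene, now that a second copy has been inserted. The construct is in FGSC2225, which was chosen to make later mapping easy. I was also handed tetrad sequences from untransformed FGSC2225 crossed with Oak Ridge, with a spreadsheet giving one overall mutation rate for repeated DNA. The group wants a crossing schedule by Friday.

Before I schedule anything, I need to know whose repeats were mutated. Repeat-induced point mutation (RIP) happens while the parental nuclei are still separate. FGSC2225 is Mauriceville, a natural rid mutant with little RIP, and Oak Ridge does not rescue it. The spreadsheet probably blends a genome gaining over a hundred mutations per cycle with one gaining a few. Our construct sits in the second, so that rate would make my forecast far too hopeful.

I will assign the 2:2 mutations by flanking markers, correct for detection, and divide each parent's count by the number of asci. Then I will look for clustered C-to-T or G-to-A changes in each parent's repeats.

If the imbalance is there, I will recommend rebuilding the duplication in Oak Ridge. Otherwise we must budget at least two crosses: one to obtain progeny carrying both the construct and functional rid, and another to mutate it. Those progeny need their activity confirmed, because other background differences could contribute.

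I am inferring the construct's fate from native repeats, and the deficiency may be partial. Sequencing the target in first-cross progeny will check that.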